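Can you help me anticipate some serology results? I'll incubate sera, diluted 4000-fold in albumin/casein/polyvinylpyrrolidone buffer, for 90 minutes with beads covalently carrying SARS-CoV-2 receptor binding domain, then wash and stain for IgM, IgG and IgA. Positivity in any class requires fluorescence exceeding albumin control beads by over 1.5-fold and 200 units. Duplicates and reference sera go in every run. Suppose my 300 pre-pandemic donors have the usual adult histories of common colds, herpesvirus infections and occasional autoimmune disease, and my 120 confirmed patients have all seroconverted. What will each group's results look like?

Fluorescence here reports any immunoglobulin remaining on a bead after washing. Without SARS-CoV-2 antibodies, antigen and albumin beads should give similar low signals, so a false positive requires preferential binding to the antigen beads.

Antibodies from earlier infections could do this in principle. However, the receptor binding domain differs greatly from its counterparts in common-cold coronaviruses, whose cross-reactivity mainly involves the spike S2 region and nucleocapsid. Herpesviruses offer no comparable related antigen. Polyreactive antibodies and rheumatoid factor could also stick, but they would have to survive 4000-fold dilution, competing blockers and washing, then exceed both thresholds. General stickiness also raises the control signal. Only occasional sera are likely to pass.

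Conversely, dilution could hide a weak genuine response, or antibodies against albumin could inflate the control. Soluble albumin should absorb most of the latter, while bead fluorescence is sensitive enough to detect typical responses at this dilution. Accepting any of three classes gives further protection against misses.

The groups should therefore separate clearly. Nearly all 300 pre-pandemic donors should be negative, with perhaps zero to a few borderline positives as a rough estimate, usually in a single class. All or nearly all 120 patients should be positive, most with IgG well above the cutoff. IgM and IgA will be more variable, appearing more often in the first weeks after infection and fading later.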